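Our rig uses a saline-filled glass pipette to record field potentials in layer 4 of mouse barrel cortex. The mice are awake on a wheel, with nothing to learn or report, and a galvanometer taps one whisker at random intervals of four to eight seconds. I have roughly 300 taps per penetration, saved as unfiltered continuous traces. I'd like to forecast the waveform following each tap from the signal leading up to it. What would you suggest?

Use two predictors, and spend your effort on the second. The first is mean voltage in the final 10 ms, relative to the mean 1000–200 ms before the tap. The second is the fraction of 1–50 Hz power, over the last two seconds, falling inside a band that you fit for each penetration.

People usually fix that band at 1–5 Hz, a habit from anesthetized preparations. Your animals switch between waking states whose spectra differ well above 5 Hz, whichever electrode records them. Fitting may raise explained variance by around half, though you should verify that on your rig.

Keep 30% of taps untouched. With the rest, regress two principal component scores of the onset-subtracted, 25 ms response on both predictors. Let five-fold cross-validation choose among several bottom frequencies starting at 1 Hz and top frequencies spanning 5 to at least 40 Hz. If you cannot search, begin near 1–27 Hz.

Finally, report untouched-trial variance explained for both the chosen band and 1–5 Hz. Trust a difference above two resampling standard errors, provided shuffled taps are unpredictable.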